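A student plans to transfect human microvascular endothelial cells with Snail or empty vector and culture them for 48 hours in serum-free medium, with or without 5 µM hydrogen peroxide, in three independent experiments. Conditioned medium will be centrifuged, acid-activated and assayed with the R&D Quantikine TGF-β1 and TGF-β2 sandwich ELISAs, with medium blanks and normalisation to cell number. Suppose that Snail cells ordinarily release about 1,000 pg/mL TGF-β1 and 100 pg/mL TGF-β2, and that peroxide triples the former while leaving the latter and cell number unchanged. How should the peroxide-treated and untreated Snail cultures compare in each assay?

Because TGF-β1 is so much more abundant here, I would first consider whether it could spill into the TGF-β2 reading. The isoforms are closely related, and peroxide adds about 2,000 pg/mL of TGF-β1. A cross-reaction of 5% would falsely double TGF-β2, and 1% would raise it by about 20%. However, a sandwich assay needs both antibodies to recognise the protein, and these kits are designed to distinguish the isoforms. I would expect cross-reaction well below 1%, contributing too little to resemble a real induction. In the other direction, a constant 100 pg/mL of TGF-β2 could not appreciably affect the TGF-β1 comparison.

Peroxide might also alter the measurement by activating latent TGF-β or oxidising assay components. Acid activation already converts the latent pool in both groups, so you are comparing total amounts. At 5 µM, very little peroxide should survive 48 hours with cells, and any remainder is washed away before the peroxidase step. Neither effect should matter.

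The practical point is the working range. The treated TGF-β1 samples may sit near or above the top standard, usually 2,000 pg/mL, even after activation and neutralisation, so a further dilution of about two- to fourfold is sensible. The TGF-β2 samples need as little dilution as the protocol allows to keep them on the curve.

With dilution factors applied, your student should see about 3,000 pg/mL TGF-β1 in peroxide-treated Snail cultures against 1,000 pg/mL in untreated ones, while TGF-β2 should read about 100 pg/mL in both. Since cell number is unchanged, normalisation will preserve the threefold rise in TGF-β1 and the lack of change in TGF-β2.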